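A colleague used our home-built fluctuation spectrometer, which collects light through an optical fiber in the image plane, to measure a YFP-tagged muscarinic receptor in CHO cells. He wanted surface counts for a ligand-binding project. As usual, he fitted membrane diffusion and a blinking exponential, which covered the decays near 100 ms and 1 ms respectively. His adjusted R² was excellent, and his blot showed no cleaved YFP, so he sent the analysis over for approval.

The counts should wait for one more measurement. The fiber core acts as a confocal pinhole, so this instrument also collects light from the cytoplasm beside the membrane. Intact receptor traveling on internal membranes can produce a millisecond decay there. His model would record that motion as a dark state and add those molecules to the surface count. A clean blot cannot exclude this, and neither can a high R².

He should install a fiber with twice the core diameter, confirm with dye that the observation volume has grown, and revisit several cells. If the early decay shifts later, it reflects diffusion. If it holds still, his blinking assignment stands.

Given a shift, he should refit with G = P[(1 − f)M + fC]/N + offset. Here M = 1/(1 + τ/τslow) represents the surface, and C = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))] represents the interior, with the focal aspect ratio s fixed for each fiber. Photophysics enters as P = 1 − T + T·exp(−τ/τT), starting from τT = 5–10 µs. Only the share 1 − f of the apparent number N then belongs to the surface, assuming equal brightness.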